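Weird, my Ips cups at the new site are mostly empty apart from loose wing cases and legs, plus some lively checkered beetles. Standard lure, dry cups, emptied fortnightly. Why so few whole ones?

The checkered beetles are almost certainly eating your catch. Clerids such as Thanasimus home in on Ips pheromone, and a fortnight in a dry cup gives them plenty of time to eat the soft parts and leave the wing cases and legs. Your lure is probably working well.

I'd switch to wet cups holding 3 to 5 cm of propylene glycol, diluted no more than half with water, plus a drop of detergent. Plug any bottom drains and provide a screened overflow for rain. Fortnightly emptying should then be fine. If you need dry specimens, add an insecticide strip approved for traps and collect weekly. For live Ips, empty every day or two and fit a mesh that lets them fall through but holds back the larger clerids, which also spares useful predators.

To confirm it, run a few wet and dry cups side by side for one collection. If the dry cups still yield only fragments with the clerids screened out, look for ants or earwigs. If the wet cups catch few Ips, the flight is also low.

Keep the debris, because Ips wing cases are recognisable by their spined, scooped ends, and half their number gives a minimum catch. Flag those samples as underestimates, and count the clerids too, since predator numbers may differ between your sites.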